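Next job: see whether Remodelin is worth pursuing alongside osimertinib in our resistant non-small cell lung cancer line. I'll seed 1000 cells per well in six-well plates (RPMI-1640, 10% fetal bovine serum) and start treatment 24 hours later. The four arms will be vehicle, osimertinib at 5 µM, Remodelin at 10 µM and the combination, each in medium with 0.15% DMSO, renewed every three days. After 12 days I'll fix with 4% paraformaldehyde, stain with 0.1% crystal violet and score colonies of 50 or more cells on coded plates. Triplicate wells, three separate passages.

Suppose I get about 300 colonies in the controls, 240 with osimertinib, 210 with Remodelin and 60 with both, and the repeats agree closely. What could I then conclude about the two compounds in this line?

Let's put everything on one scale: osimertinib leaves 80% of the colonies and Remodelin leaves 70%. If they act independently, we multiply and expect 56%, or 168 colonies. We have 60, nearly threefold fewer.

Could the DMSO be responsible? Every arm gets the same 0.15%, a level most cancer lines tolerate well. To explain the gap, it would have to kill an extra two thirds of the colonies only when both drugs are present, which is implausible.

We should also consider the 50-cell cutoff, since two modest slowdowns could together leave many living colonies too small to score. Over 12 days, that could contribute if the line grows slowly. We would see it as many small clusters on the stained plates, and it would change how we describe the effect, though outgrowth would still be strongly suppressed.

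So we can conclude that each compound is modestly active alone, and that together they suppress colony formation well beyond Bliss independence at these doses in this line. Remodelin is worth pursuing. We would next run a dose matrix including lower osimertinib concentrations, because 5 µM is well above clinical exposure, and use NAT10 knockdown before assigning the effect to that target.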